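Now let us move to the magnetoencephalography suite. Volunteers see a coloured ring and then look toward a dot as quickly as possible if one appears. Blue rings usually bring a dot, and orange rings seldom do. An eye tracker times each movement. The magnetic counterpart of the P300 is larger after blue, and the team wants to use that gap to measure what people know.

People can know the colours yet prepare only sometimes, and the gap may follow their preparation. So make two comparisons within each person. Pair blue and orange trials whose eye-movement latencies agree within 5, 10 and then 15 milliseconds, and average the amplitude differences. Then, using blue alone, subtract the slowest third's amplitude from the fastest third's. If pairing removes the gap and speed brings it back, read it as cue use, and ask people directly what they know. Not every laboratory sees this, so test it yourselves.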